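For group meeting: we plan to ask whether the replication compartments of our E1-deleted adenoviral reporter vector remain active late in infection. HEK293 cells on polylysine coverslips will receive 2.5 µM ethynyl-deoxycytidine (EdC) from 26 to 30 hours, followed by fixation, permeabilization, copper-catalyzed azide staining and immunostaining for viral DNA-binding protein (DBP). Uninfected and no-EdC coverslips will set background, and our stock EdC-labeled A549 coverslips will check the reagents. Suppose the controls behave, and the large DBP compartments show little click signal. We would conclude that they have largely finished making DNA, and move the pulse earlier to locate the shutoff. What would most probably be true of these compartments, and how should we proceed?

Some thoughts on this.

Can this vector replicate here? Yes. HEK293 cells supply E1, and I would expect viral DNA synthesis to continue at 26 to 30 hours. Large DBP compartments fit that, though they do not prove it.

So where could the label be lost? EdC must enter the cell, become a triphosphate and compete with natural nucleotides. It also has a side route. Deamination converts it to EdU, and much of the label from EdC can reach DNA in that form. Labeling therefore depends on a cell's deaminases and kinases, which vary between lines. HEK293 cells may turn a low dose of EdC into very little usable nucleotide. Infection could dilute it further by enlarging the natural pools.

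Would the controls notice? The A549 coverslips show that the click chemistry works, but their label was processed by different cells. The no-EdC coverslips only measure background. Uninfected HEK293 cells given EdC could tell me, since their S-phase nuclei should be bright. Yet if I treat them as background, uniformly dark nuclei would look like a pass.

Could labeled genomes have left or become hidden? Some will move away from DBP or be packaged. After a continuous four-hour pulse with no chase, I would still expect recent DNA in or around active compartments. That seems a weaker explanation.

Would an earlier pulse help? Not if the cells use EdC poorly throughout. I could end up chasing a shutoff that never happened.

My reading is that the compartments are most probably still making DNA and EdC is failing to report it. I am fairly confident of that, and less sure which metabolic step is limiting. Keep the 26 to 30 hour window and repeat with EdU beside EdC. Score uninfected HEK293 S-phase nuclei as the positive control for each label. Move the pulse earlier only if EdU labels those nuclei well and still leaves the compartments dark.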